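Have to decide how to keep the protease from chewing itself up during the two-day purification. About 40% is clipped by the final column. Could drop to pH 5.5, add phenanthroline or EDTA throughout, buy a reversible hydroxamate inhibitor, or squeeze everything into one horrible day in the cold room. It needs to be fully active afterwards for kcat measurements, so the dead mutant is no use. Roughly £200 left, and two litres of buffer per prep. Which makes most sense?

I'd use 1 mM 1,10-phenanthroline throughout, assuming this is a zinc protease and it passes the recovery test below. Two litres needs only about 0.4 g, well within budget, and it largely spares the structural calcium that EDTA would strip.

Add it from an ethanol stock, starting at lysis, keep everything cold, and include 2 to 5 mM calcium chloride if your enzyme needs it. It absorbs strongly at 280 nm, so follow fractions by Bradford or gel. It also interferes with nickel columns, so if you use one, run that quickly first and add inhibitor to the collection tubes.

Many zinc proteases recover from phenanthroline, but a clostridial collagenase can lose activity permanently in it yet recover from EDTA. This varies, so before committing, hold a small sample in each chelator for two days and desalt. Give these and a snap-frozen aliquot about 10 µM zinc plus 10 mM calcium, and compare specific activities. Check clipping on a gel too, and use EDTA if it does better. If neither recovers fully, these are the alternatives:

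- The one horrible day is my fallback, because it costs nothing and leaves the metal in place.
- Working at pH 5.5 helps if the enzyme tolerates it, but only slows cleavage and can upset nickel or ion exchange binding.
- A hydroxamate suits enzymes that cannot survive zinc removal, but may exceed your budget and be hard to wash out.

For kcat, titrate the active sites with a tight-binding inhibitor if you can, since any inactive protein will make your value too low.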